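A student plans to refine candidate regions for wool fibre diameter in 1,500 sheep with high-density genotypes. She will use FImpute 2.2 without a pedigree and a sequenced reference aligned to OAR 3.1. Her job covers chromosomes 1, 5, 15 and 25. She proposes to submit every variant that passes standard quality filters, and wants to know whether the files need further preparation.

Question 1. When does a sheep job like this need a region cut from its input?

A cut is needed when a segment prevents the run from finishing. With this software, array density and assembly, chromosome 10 can abort despite standard filtering, and leaving out 70–74 Mb allows it to complete.

Question 2. Does that affect her files?

It does not. Each chromosome is imputed separately, and chromosome 10 is not among hers. Chromosomes 1, 5, 15 and 25 run intact. Trimming them would only throw away variants she wants to test, and even a stretch with unusually few array markers would not justify deletion on that ground alone.

Question 3. What should she do next?

She can judge the eventual calls as she would for any imputation, by masking withheld sequenced animals, averaging accuracy in 1-Mb windows and noting any weak ones. That informs her reading of the associations and requires no change to the input. She should submit all filtered variants on the four chromosomes, exactly as proposed.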